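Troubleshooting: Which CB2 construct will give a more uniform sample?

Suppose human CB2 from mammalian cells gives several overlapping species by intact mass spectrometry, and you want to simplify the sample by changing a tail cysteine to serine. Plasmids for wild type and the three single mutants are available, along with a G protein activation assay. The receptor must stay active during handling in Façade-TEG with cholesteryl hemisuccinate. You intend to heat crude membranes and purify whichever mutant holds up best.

Choose the construct by its stability in Façade-TEG with cholesteryl hemisuccinate, because a membrane screen puts two of these mutants in the wrong order for your purpose. C313S, which replaces the palmitoylated cysteine, looks harmless in membranes but is strongly destabilized once purified. C320S lowers the apparent melting temperature in membranes by about 8 °C, yet is almost as stable as wild type in this detergent. Loss of palmitate is a likely cause of the C313S defect, although the serine itself could weaken packing.

A workable procedure, at the cost of one purification per candidate, is as follows.

1. Express wild type and all the mutants in one cell batch, and reserve some membranes from each.
2. Purify every construct into the final detergent, including any that look poor in membranes. This step matters most, since a discarded mutant never gets a second chance.
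3. Keep CP-55,940 at 10 μM, set aside an unheated aliquot, and hold the remainder at 42 °C.
4. Withdraw aliquots onto ice at intervals and assay G protein activation. Divide each activity by that construct's unheated activity, and rank by the fraction remaining.
5. Before committing to a membrane favorite, compare it with wild type in both formats, matching cell batch, ligand, heating protocol and assay. See whether its standing moves by more than replicate scatter. Agreement clears that mutant alone.

Do not infer the palmitate's position from the membrane curves, which barely move when the modified cysteine is replaced. If you need to confirm the site, one practical route is tandem mass spectrometry of purified wild type and mutants, digested without reduction or alkylation. The linkage is labile, so a missing signal does not prove that palmitate was absent.

Take the mutants that stay active in detergent to the spectrometer, and pick the most uniform sample from among those.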